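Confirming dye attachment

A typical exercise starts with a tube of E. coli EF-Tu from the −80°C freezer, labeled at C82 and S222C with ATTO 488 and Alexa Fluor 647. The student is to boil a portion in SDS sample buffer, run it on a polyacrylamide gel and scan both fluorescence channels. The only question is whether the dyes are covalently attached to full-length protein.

Fluorescent bands arise because SDS unfolds the protein and covalently bound dyes travel with the chain, while free dye runs ahead. Thawing would matter if the readout were conformation. In single-molecule FRET, there are informal signs that it can add a population near 0.9 to 1 resembling closed EF-Tu, so fresh protein and a GDP reference are the default there. This gel destroys the fold and reports only size and attachment. Use the thawed tube, and take a band near 43 kDa in both channels as confirmation.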